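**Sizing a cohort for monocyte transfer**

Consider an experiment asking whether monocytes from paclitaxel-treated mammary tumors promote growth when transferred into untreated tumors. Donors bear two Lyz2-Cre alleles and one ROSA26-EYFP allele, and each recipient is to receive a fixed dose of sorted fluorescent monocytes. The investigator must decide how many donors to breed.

Fluorescent cells may represent only part of a tumor population. In one mammary model, this reporter marks approximately half of tumor monocytes and macrophages, despite near-complete alveolar macrophage labeling. Tumor neutrophils trail lung neutrophils, at about a fifth in stabilized β-catenin mice. Assuming full coverage could thus leave half the recipients unsupplied.

Since laboratories obtain different fractions, measure YFP among live, surface-marker-defined monocytes from about three treated donors, using Cre-negative tumor monocytes as background. Multiply recoverable monocytes per donor by that fraction, divide the total cells required by the product, and breed at least that many donors.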